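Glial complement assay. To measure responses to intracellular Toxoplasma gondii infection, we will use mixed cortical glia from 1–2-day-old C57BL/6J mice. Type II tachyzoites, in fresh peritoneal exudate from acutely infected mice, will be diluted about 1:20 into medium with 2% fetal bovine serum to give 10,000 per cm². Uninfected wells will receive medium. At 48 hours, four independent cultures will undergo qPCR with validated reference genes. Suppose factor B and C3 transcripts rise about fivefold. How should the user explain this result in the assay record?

A glial cell in a treated well meets more than tachyzoites. From the first minute, it is bathed in roughly 5% exudate from an acutely inflamed peritoneum, likely containing interferon-γ, TNF, IL-1 and parasite products. Cytokine signalling begins within minutes, and complement transcription can rise over the following hours. With no wash described, exposure continues towards the 48-hour harvest. Meanwhile, 10,000 parasites per cm² initially invade only a minority of a confluent culture, so many sampled cells may have experienced only the fluid. Control cells experience neither.

Could the carried-over material produce a fivefold rise? No cultured feeder-cell debris is involved, but mouse cytokines act fully on mouse glia. Acute exudate can contain nanograms to tens of nanograms per millilitre of interferon-γ, as a rough estimate, so a twentyfold dilution can leave active concentrations. Factor B and C3 are strongly inducible by these inflammatory signals, making the whole effect plausible without invasion.

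Exudate macrophages may also settle and contribute their own complement transcripts. This is probably a smaller contribution, but validated reference genes correct neither problem.

The record should state: “Factor B and C3 transcripts rose about fivefold after exposure to tachyzoite-containing peritoneal exudate, relative to medium. The effect cannot be attributed to intracellular infection, because carried-over inflammatory mediators could account for it.” Attribution requires a repeat with washed, filtered tachyzoites, alongside parasite-free exudate supernatant at 1:20 and washed, killed parasites. Induction specific to the washed live parasites would support an infection response.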